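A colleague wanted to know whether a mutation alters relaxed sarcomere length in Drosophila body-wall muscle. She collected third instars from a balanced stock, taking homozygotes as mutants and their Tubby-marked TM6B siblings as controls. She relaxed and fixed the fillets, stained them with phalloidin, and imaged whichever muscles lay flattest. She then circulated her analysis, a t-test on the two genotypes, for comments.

This test cannot yet isolate the mutation's effect. Third instars vary in size, and sarcomeres lengthen with growth, so an undersized mutant can look defective. The bias is roughly the slope of sarcomere length on fibre length times the gap in mean fibre length. Tubby also shortens sarcomeres, so the controls need replacing.

She should dissect similarly sized, non-Tubby larvae, pin them consistently, and image one identified muscle, such as VL3, recording its length between attachments. Because labs report mixed findings on the size relationship, she should first plot sarcomere length against fibre length within each genotype.

The essential step is to fix a shared fibre-length window before the main comparison, for example 400–500 µm if both groups occupy it. She should average eligible fibres per larva, confirm that fibre lengths are balanced, compare genotypes and report exclusions.

A difference that disappears may reflect size alone. If one remains, she should measure crawling before claiming a direct role, since reduced contraction can lengthen sarcomeres.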